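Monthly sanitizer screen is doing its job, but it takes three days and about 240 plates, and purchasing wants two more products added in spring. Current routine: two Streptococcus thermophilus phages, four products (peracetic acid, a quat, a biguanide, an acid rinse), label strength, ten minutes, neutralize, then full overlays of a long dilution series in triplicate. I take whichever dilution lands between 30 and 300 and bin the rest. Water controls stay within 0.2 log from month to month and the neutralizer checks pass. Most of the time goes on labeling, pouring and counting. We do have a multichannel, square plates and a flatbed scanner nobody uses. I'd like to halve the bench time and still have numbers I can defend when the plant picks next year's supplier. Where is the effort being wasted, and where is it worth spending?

The waste is in overlaying every dilution, and in replicating plates rather than exposures.

1. Dilute in 96-well plates and multichannel 10 µL spots onto dried square lawns. Six products plus water, two phages and three independent exposures give 42 series, about 14 plates.
2. Use printed labels and scan everything, counting spots with roughly 3 to 30 plaques. Check that neighboring dilutions step roughly tenfold.
3. Keep full overlays for near-complete kills, since spots only detect 100 PFU/mL of neutralized sample. Report blanks against the detection limit.
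4. Run both methods together once or twice, looking for agreement within about 0.3 log. If plaques merge, overlay just the three expected dilutions.

Spend the savings on validating neutralization for the new products and testing finalists by full overlay on three separate days, with milk soil and plant temperatures.

Add 2, 20 and 30 minute samples for the biguanide and perhaps the acid rinse. Biguanide can clump live phage, mimicking kill despite good neutralization. If titers repeatedly rebound or dilutions disagree, report kill as not quantifiable.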